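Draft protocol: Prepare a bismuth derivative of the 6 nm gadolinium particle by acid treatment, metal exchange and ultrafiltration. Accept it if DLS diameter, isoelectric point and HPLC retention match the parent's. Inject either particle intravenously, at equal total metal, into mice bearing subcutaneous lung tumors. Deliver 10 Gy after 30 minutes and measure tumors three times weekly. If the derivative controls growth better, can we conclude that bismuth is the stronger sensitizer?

Comments: The comparison treats similarity on the bench as proof of equal exposure in the animal. That inference is weakest where a biological response changes abruptly over a range that the instruments blur. Renal filtration drops sharply across about 6–8 nm, while scattered light mostly reports a sample's largest members.

Making the derivative probably depletes its smallest particles, and it can stay in blood well after the parent has gone. The arms could then differ in circulating metal and tumor exposure as well as composition. Bismuth might get credit for slower clearance, while added dose to healthy tissue went unnoticed.

The acceptance tests do not establish shared pharmacokinetics, so the conclusion needs these additions:

1. Size both particles together by Taylor dispersion with ICP-MS detection, since DLS can conceal a 1–2 nm difference. Continue even if they match.
2. At treatment dose, sample at least three mice per particle at 30 minutes, 1, 4 and 24 hours and 7 days. Measure each metal in blood, tumor, kidney, liver, spleen and irradiated normal tissues.
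3. Give each particle an interval at which tumor content stays high after blood and nearby tissue levels fall.
4. If those intervals differ, add matched-interval groups, and read the outcomes against measured exposure before crediting bismuth.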